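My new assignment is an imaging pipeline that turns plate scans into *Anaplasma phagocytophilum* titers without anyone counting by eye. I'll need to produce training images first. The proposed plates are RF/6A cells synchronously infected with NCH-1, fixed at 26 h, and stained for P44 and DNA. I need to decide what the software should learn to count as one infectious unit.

Most people would start by tuning a size filter to keep large vacuoles and reject specks. That might exclude secondary vacuoles, but it cannot recover primary ones that have emptied. Release starts near 18 h, and by 26 h even perfect detection would find around fourfold fewer vacuoles than in blocked wells.

I need to solve this on the plate. I'll add 105 µM chloramphenicol at 16 h and keep it on until fixation, for both training and production plates. Then I'll teach the software to score each double-positive vacuole as one unit.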